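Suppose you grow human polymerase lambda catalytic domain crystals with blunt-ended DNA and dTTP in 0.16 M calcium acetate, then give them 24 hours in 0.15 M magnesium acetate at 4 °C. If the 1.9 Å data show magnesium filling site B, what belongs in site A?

Density averages over unit cells. Mg²⁺ and Na⁺ have 10 electrons and Ca²⁺ has 18, so a filled site with calcium fraction f scatters roughly like 10 + 8f electrons. Each site has its own f, so B cannot answer for A. Indeed, A can stay mostly calcium, though the evidence is occupancy refinement in this crystal form alone.

Therefore refine A as magnesium, sodium and a calcium/magnesium mixture, comparing difference density, B-factors and loosely restrained distances. Keep magnesium at about 2.1 Å without excess density. If longer distances accompany excess density, include calcium and refine f.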